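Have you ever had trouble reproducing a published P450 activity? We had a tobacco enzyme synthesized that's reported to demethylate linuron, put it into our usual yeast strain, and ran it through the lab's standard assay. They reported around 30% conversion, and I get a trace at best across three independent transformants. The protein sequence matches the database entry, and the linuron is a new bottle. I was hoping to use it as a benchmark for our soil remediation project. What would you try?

I'd first suspect a difference between your standard assay and theirs, a common reason for P450 activities not transferring. Three similar transformants make a bad clone unlikely, and a trace suggests the enzyme works, provided it's absent with empty vector.

Start with the reductase, since native yeast reductase supports some plant P450s poorly. If they used a plant partner or a fusion, match it or try WAT11. Next compare the format, because either can miss activity on one substrate while working for others. Whole cells can limit substrate access, while microsomes can lose activity during preparation and may miss slow turnover. Match their concentration and time too, as 30% of a little radiolabeled linuron could be a trace at your loading. Finally, expression may be poor, so check tags and compare your sequence with the clone they actually used, which can differ from the database entry.

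To separate these, run cells and microsomes from your strain and one with plant reductase, alongside empty vector. Try 10 µM linuron, for 24 hours for cells, or for an hour at 28 °C and pH 7.4 with 1 mM NADPH for microsomes. Monitor both demethylated and demethoxylated products. If both formats stay weak and a CO difference spectrum shows little P450, induce at 20 to 25 °C with 0.5 mM 5-aminolevulinic acid. A missing CO peak alone doesn't mean the preparation is inactive.

Failing that, request the authors' plasmid and strain, or benchmark with soybean CYP71A10 or Jerusalem artichoke CYP76B1, which both metabolize linuron and would show whether each format works for it in your hands.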